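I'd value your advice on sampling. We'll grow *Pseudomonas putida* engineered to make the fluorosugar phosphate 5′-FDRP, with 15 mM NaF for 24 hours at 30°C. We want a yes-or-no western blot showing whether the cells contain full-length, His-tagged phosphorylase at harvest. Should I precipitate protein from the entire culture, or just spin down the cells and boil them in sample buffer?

Your second option leaves the medium behind, and dropping a fraction misleads when it holds some of what you mean to count. It would spoil a measurement of 5′-FDRP yield, since that product lies mostly outside these cells. Fluoride can also damage their membranes without disturbing growth, although it is unsettled whether that is how the product gets out.

So your supernatant will carry product, and perhaps some enzyme from broken cells. But you are asking whether full-length enzyme is in the cells at harvest. Nothing in the medium can change that answer, and you are making no claim about total output.

Use the pellet. Boil it in sample buffer, run it beside size markers and an empty-vector control, and look for a tagged band at the expected mass.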